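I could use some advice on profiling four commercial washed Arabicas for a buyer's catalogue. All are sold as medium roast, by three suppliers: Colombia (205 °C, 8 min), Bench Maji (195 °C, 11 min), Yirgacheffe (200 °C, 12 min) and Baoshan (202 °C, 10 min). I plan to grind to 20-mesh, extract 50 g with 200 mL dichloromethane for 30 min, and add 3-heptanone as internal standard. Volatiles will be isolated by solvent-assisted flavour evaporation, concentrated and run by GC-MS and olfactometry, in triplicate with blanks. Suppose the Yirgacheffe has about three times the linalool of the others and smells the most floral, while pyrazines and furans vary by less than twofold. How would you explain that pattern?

I first ask what the linalool peak measures. It is ion current at a retention time, so a co-eluting roast product could inflate it. But that impostor would need to supply about two thirds of the peak while matching linalool's spectrum and floral smell at the sniffing port, which is unlikely. Shared extraction, the internal standard and blanks also make a threefold recovery artefact implausible.

Next I wonder about roasting, since "medium" is a loose label and heat both releases and removes linalool. If the beans were alike and roast explained everything, I would expect the Yirgacheffe to have an exceptional roast, with markedly different pyrazines and furans. Those vary only modestly. Its temperature is mid-range, its time is the longest, hardly favouring retention, and the similarly roasted Bench Maji lacks the excess. Roast may contribute, but probably not threefold.

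I would attribute the pattern mainly to the Yirgacheffe beans containing more linalool and its bound precursors, reflecting cultivar, growing conditions and processing. Linalool's low odour threshold makes that noticeable, while broadly similar roasting gives all four a shared nutty, caramel base. I would catalogue this lot as distinctly floral and linalool-rich.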